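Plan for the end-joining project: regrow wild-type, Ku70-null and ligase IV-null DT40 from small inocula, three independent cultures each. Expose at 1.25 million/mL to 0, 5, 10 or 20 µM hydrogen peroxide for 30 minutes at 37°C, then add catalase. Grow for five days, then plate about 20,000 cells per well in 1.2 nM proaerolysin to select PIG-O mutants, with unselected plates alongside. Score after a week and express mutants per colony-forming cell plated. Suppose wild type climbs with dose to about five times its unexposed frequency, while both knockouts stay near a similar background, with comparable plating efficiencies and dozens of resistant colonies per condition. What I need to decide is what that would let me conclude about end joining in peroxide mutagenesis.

The main alternative to consider is that peroxide kills the repair-deficient cells, making their mutant frequency look low. General toxicity would not do this, because it removes mutants and non-mutants alike, and the result is expressed per colony-forming cell. To flatten a fivefold rise, death would have to remove nearly all the would-be induced mutants preferentially. Comparable plating efficiencies and dozens of resistant colonies show that the knockouts remain scorable, although plating on day five does not measure the initial killing.

Selective loss is plausible for cells carrying a double-strand break at PIG-O that only end joining could rescue. However, that would still mean that end joining converts those lesions into viable mutants. It affects whether the breaks in the knockouts are lethal or accurately repaired by homologous recombination, which is very active in DT40, but it leaves the genetic requirement intact.

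A second possibility is that slower knockout growth delays the loss of GPI-anchored proteins, so that new mutants are still killed by proaerolysin. Five days allows roughly ten or more doublings in healthy DT40, and even a considerably slower culture would dilute its existing surface proteins extensively. Hiding the whole response would require prolonged arrest in both lines, which would be evident during passaging and fits poorly with normal plating efficiency.

The result would support the conclusion that classical non-homologous end joining is required for most of the recoverable PIG-O mutations induced by 5 to 20 µM peroxide in DT40, while background mutation is largely independent of it. Agreement between Ku70 and ligase IV, which act at different steps, makes a clonal quirk or a Ku-specific function unlikely. Error-prone joining of peroxide-induced breaks is the likeliest mechanism. Sequencing the mutants and measuring immediate survival would help establish the nature of the mutations and the fate of unjoined breaks.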